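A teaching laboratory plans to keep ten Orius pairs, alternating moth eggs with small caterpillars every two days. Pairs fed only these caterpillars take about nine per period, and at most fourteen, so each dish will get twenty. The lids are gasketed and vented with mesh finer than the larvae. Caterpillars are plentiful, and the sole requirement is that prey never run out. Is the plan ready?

Escapes are the obvious concern, but the lids prevent them. The ration does, however, borrow a figure from animals fed differently, and past nutrition can shape a later response. Cells grown in high glucose, for example, can show little oxidation of the protein p53 by peroxide even after transfer to buffer. Likewise, Orius fresh from moth eggs takes only about a third as many caterpillars, probably living partly on reserves.

That would spoil an estimate of intake or dose. Here the question is only whether twenty is enough, and a smaller appetite just leaves more uneaten. The plan is ready to run with twenty caterpillars per dish.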